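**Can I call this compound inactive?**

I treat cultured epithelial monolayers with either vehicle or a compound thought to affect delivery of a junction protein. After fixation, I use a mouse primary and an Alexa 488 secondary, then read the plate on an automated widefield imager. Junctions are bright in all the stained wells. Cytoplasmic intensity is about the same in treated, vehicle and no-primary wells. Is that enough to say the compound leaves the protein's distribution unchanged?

A compartment that reads at background in your controls cannot show a decrease. Your secondary may be missing the sparse traveling pool everywhere, and junctions can stay bright despite reduced delivery.

Try tyramide amplification. Wash off the primary, postfix (4% paraformaldehyde, 20 minutes), rinse and reblock. Then apply these reagents, washing between them:

1. Leave biotinylated anti-mouse at 1:250 overnight at 4°C.
2. Add avidin and biotinylated peroxidase for 25 minutes, having premixed them for 20 minutes at 1:100 each in azide-free block.
3. Give fluorescent tyramide 20 minutes at 1:50 in warm amplification buffer, then stop with cold Tris-saline-Tween.

These starting values come from whole-mount work with thin supporting evidence, so optimize on vehicle wells. You want clear cytoplasmic signal that is still rising when you stop. Then time every well identically.

Keep your no-primary wells, confirm that knockdown lowers the signal, and read junctions from parallel Alexa wells. Check by confocal that the cytoplasmic glow isn't junctional blur. Tyramide is nonlinear, so report only the direction of any change.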